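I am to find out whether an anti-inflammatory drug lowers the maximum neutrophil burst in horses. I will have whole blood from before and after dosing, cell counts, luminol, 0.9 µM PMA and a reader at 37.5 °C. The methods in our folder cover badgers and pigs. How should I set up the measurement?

All my templates come from other animals, and each carries an assumption about pace. If my subject is slower, I will stop watching too soon and mistake partial progress for its limit. Mouse stem-cell models of the brain's barrier suffer this way, looking leaky on a two-day human schedule although they seal in a week. Copying the badger timing would similarly shrink my maxima, and any delay caused by the drug would masquerade as inhibition.

With this recipe, horse blood peaks around 50–60 minutes, for unknown reasons, rather than at the 10–15 reported for those species. I will set readings 5 minutes apart for at least 90 minutes. Before the main experiment, I will confirm that both treated and untreated curves pass their summit, and add time if they don't.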